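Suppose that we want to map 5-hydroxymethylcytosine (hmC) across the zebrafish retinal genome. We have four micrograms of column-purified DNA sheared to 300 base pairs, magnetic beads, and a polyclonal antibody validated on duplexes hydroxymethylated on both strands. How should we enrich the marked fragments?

The antibody was proved on one version of its target and must now collect them all. Versions lacking some feature that a detector needs get recorded as absent. Thus a typing test built around Western livestock staphylococci overlooks a separate animal lineage in China.

Here the versions differ in the cytosine facing hmC across a CpG, and regions rich in a neglected pairing would look unmarked. On short duplexes, at least one polyclonal binds hmC opposite hmC or methylcytosine (mC), but barely opposite plain C, even when concentrated. It scarcely binds mC/mC either, so cross-reactivity tests give no warning. The cause is unknown, and in fish DNA the bias is only a suspicion.

Since our map needs no pairing information, fully denature the fragments before immunoprecipitation, and process an IgG control alongside.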